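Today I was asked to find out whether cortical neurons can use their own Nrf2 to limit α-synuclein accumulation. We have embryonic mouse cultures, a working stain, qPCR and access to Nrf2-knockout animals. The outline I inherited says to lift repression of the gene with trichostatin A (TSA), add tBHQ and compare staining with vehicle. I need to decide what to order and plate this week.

Could I believe a negative from that outline? I could not, even with Nrf2 targets induced. tBHQ stresses neurons from about 10 µM and can leave α-synuclein untouched after TSA. Its oxidative effects may offset what Nrf2 achieves, although that remains a hypothesis.

So my first job is finding activation without stress. I will run 8-hour titrations of CDDO-TFEA (5, 50 and 250 nM) and tBHQ (1, 10 and 50 µM). Repressed neurons cannot report activation, so I need separate astrocytes for Srxn1 qPCR. Astrocyte-free neurons will give me Jun, plus survival at 24–48 hours. Then I will line the compounds up at equal Srxn1 and keep an active dose that neither raises Jun nor kills. I expect that to be 250 nM CDDO-TFEA, but it is an electrophile too and has to pass here.

Only then will I apply 1 µM TSA for 8 hours and the activator for 24. I want to see Nrf2 mRNA, Hmox1 and Nqo1 rise, and any α-synuclein reduction should require both drugs and disappear in knockouts.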